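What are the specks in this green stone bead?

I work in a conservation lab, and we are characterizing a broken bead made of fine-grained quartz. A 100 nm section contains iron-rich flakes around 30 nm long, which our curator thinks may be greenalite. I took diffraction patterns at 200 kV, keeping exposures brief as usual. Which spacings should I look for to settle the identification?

Look edge-on for 7.2 Å together with a roughly 23 Å superlattice, but first let the beam destroy the quartz's crystallinity. Brief exposures preserve its overwhelming reflections, plus double-diffraction spots that subtracting quartz won't remove. Quartz amorphizes faster than greenalite, so hold the whole selected area under imaging illumination, never fully focused, until its spots become a halo near 4 Å. Then record and index the sharp survivors. The change is permanent and the selectivity rests on practical experience, so take your images first and try an unimportant flake.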